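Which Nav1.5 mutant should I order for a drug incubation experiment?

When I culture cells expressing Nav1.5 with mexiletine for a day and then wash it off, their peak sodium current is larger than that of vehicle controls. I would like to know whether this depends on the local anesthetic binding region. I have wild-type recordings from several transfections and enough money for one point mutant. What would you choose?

Most people would pick F1760A, because F1760 dominates acute block, but that mutant still gains current after a day in mexiletine. On its own, it could persuade you that the region is irrelevant. Order Y1767A, which essentially eliminates the gain.

A possible explanation is that channels being trafficked are closed or inactivated, with Y1767 turned toward the fenestration between domains I and IV. Neutral mexiletine could hydrogen-bond there without reaching F1760.

Divide every wild-type and mutant transfection between vehicle and 100 µM mexiletine for 24 hours, then wash out. Record in about 15 mM external sodium, holding near −140 mV and confirming full availability. For each construct, divide treated peak current density by vehicle density. Expect a ratio above one for wild type and close to one for Y1767A. Compare the responses through the construct-by-treatment interaction, nesting cells within transfections.

The evidence for this site is limited and indirect. A lost response supports a binding requirement, but altered folding or gating could also explain it, so examine the untreated mutant's current and gating too.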